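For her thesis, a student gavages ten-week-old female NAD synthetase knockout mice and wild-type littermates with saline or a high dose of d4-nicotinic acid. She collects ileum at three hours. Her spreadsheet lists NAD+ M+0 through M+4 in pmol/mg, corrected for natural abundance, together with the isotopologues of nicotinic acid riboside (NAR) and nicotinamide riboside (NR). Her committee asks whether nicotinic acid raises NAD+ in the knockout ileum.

**1. Would absent M+3 NAD+ mean that it does not?**
No. BST1 can convert labeled NAR and endogenous nicotinamide into unlabeled NR, feeding NAD+ synthesis while discarding the deuterated ring.

**2. Which number answers the committee?**
Add all five isotopologues, then find Δtotal = mean(dosed knockouts) − mean(saline knockouts). A confidence interval above zero means yes. Repeat for M+0.

**3. How does she assign the route?**
Mostly labeled gains indicate ring retention. ΔM+0 ≈ Δtotal, with labeled NAR and unlabeled NR rising, suggests exchange. Crediting BST1 remains tentative until a double knockout loses the response.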